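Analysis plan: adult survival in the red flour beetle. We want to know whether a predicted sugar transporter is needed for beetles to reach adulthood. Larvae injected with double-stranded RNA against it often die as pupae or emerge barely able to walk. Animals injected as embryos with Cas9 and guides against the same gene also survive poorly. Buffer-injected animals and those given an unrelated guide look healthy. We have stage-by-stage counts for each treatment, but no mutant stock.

The primary analysis will use germline nulls. Many unrelated insults kill or weaken beetles, so two reagents can agree through separate side effects. The unrelated guide cannot reveal side effects peculiar to our guides.

1. We will check for overlapping genes, then recover and sequence two independent frameshifting deletions of essential coding sequence.
2. We will cross the two heterozygous stocks at the original temperature and genotype the offspring, expecting one quarter to carry both deletions. We will sieve the flour for immobile adults and score walking separately from survival.
3. If nulls share the defect, we will report a requirement and attempt rescue.
4. If nulls are normal, we will give each reagent and its control to nulls and wild types. We will compare treated-to-control odds of survival between backgrounds, with 95% confidence intervals. Protection of nulls fits genetic compensation, whereas harm without a functional target indicates an artifact of that reagent.

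Until then, we will report that the reagents reduced survival and that a requirement remains unconfirmed.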